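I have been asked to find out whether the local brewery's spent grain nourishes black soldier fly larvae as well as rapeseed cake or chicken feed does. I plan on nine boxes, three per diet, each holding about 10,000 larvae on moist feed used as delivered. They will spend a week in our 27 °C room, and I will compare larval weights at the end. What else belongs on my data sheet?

I need core, edge and room temperatures every day, plotted beside sample weights. Spent grain and rapeseed heat early and chicken feed late, so cores can be over 20 °C apart around day three and alike by day seven. A harvest reading would mislead me.

Even small larvae in hot grain wouldn't prove heat damage, as its fibre might both hold heat and digest poorly. If the diets' curves separate by more than my replicates do, I'll report growth as the joint result of feed and the conditions it creates, without ranking nutrition.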